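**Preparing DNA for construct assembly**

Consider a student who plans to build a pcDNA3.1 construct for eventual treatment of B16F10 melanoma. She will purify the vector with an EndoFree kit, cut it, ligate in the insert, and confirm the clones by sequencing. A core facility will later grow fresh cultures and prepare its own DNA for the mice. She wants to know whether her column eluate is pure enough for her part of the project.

The purity required of a plasmid depends on where that particular preparation will go. When empty pcDNA3.1 from this kit is injected around established B16F10 tumors, it slows their growth even though it tests below 0.1 EU/ml. Vector that has also been extracted with Triton X-114 has minimal activity. Injection experiments therefore need an identically prepared empty control, and repurification of all plasmids if that control is active.

The student's DNA will meet only enzymes, cloning bacteria and sequencing reagents. None of it will reach a mouse or an immune cell, and the facility's preparation will inherit only its sequence. Whatever accounts for the antitumor activity, it has no bearing on whether her clone is correct. Anion-exchange DNA is amply pure for digestion, ligation and sequencing, while further extractions would cost time and material.

She should measure the concentration, confirm the digest on a gel, and sequence the insert and both junctions as usual, using the DNA just as the kit delivers it.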